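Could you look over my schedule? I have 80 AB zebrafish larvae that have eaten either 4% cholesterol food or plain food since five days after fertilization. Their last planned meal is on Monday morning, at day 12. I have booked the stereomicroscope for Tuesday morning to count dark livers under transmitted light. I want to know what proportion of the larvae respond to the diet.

Move your booking to Wednesday, so the larvae fast for about 48 hours. Opacity strengthens over two days without food. One day is little better than none, so Tuesday's count could miss roughly a quarter of responders.

Two hours after Monday's meal, transfer both groups to clean, food-free water. Image them 48 hours later under identical lighting. Check that controls remain clear, since starvation itself can cause fatty liver. The timing rests on small samples, so follow a few individuals at 0, 24 and 48 hours. Report fasting-associated steatosis, stating the fast's length.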